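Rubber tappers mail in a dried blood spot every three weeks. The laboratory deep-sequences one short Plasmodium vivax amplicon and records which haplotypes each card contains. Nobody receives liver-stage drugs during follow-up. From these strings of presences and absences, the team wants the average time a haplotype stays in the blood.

Begin with how a string arises. A haplotype is acquired at rate λ and persists for a Weibull time with mean d, shape k and scale d/Γ(1+1/k). Its liver forms relapse at rate r until cleared. Each card detects it, when present, with probability q.

Now take the string positive, negative, positive. Continuous carriage produces it with probability q²(1−q). Clearance before the middle card, followed by relapse, produces it with probability q². At q = 0.5, the broken history fits the observations twice as well. The histories' own probabilities also count, but they depend on d and r, which are being fitted. Lowering d while raising r makes broken histories ordinary. Deeper sequencing cannot separate relatives identical at this amplicon.

Expect, therefore, underestimates of both duration and time to relapse. This argument is no proof, so measure the effect. Fit histories and parameters jointly by MCMC, simulate cards over varied d, k, q and r, and refit under identical priors. Unless durations several times your estimate are recovered, present it as a likely minimum, with the truth possibly far higher.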